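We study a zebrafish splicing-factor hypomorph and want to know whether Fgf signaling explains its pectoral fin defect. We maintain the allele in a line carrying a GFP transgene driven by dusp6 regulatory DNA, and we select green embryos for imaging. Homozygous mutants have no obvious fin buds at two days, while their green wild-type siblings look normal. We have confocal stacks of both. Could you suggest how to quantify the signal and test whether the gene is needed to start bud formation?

Start with the nongreen embryos you have been setting aside. Every mutant you imaged also carried the transgene, and tissue with reduced gene function may fail under a burden that wild-type tissue tolerates. A bud that would have formed and grown slowly could then appear never to form. Normal green siblings cannot exclude this. How often reporters act this way is unknown, and yours may prove harmless.

1. Cross a mutation carrier with one copy of the reporter insertion to a carrier without it. Raise the clutch at one temperature and genotype it to identify wild types and homozygous mutants, each with and without the reporter.
2. Check the insertion site, if known. A disrupted gene, linked variants or the additional regulatory DNA could each matter.
3. Score all four groups at matched stages without using GFP. Record the fraction with buds, bud area and tbx5a expression. Include early stages so that you catch buds that form and regress.
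4. Calculate the mutant minus wild-type difference separately for carriers and noncarriers of the reporter, across several clutches. If those differences disagree beyond sampling variation, treat the reporter chromosome as a modifier, however normal its fluorescence looks. Settle this before proposing a mechanism.
5. Name the defect from nontransgenic mutants. If their buds appear and then stall, initiation occurred and the problem is outgrowth.
6. Measure Fgf activity in nontransgenic mutants and siblings with phospho-ERK staining or in situ hybridization for etv4. Use matched regions and identical imaging settings. If activity is unchanged, examine other fin pathways, vetting any new reporter likewise.
7. Check whether proliferation, cell death or general delay tracks fin severity.
8. Confirm the nontransgenic phenotype with an independent allele and a rescue.

You can use your existing stacks if the reporter leaves mutant severity unchanged on a measure that could still worsen. If both mutant groups lack buds entirely, that comparison cannot reveal enhancement, so rely on the endogenous stains.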